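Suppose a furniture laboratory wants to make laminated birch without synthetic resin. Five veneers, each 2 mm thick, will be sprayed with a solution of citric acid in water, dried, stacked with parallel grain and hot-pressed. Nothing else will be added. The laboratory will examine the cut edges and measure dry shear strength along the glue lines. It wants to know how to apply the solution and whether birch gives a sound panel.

In poplar bonded with citric acid alone, a treated face bonds well to a bare one, whereas two equally treated faces delaminate severely. That failure rests on a brief observation, and whether it extends to birch is not established. Even so, following the common practice of coating both surfaces could lead the laboratory to reject a usable wood.

Start from the poplar recipe. Spray about 134 g/m² of 50% solution on one face of four sheets, mark those faces, and dry at 60 °C for 6 hours. Stack them with the marks upward and put the bare fifth sheet on top. Press at 180 °C, using 1.5 MPa for 5 minutes, 3.0 MPa for 10, 1.5 MPa for 2.5 and 0.5 MPa for 2.5.

Press birch panels with both mating faces coated in exactly the same way, and compare delamination and dry shear. Nobody knows whether the poplar failure comes from the acid's placement or its doubled amount, so two half coats cannot be assumed safe. Use one coated face per joint unless the birch panels show that two bond equally well.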